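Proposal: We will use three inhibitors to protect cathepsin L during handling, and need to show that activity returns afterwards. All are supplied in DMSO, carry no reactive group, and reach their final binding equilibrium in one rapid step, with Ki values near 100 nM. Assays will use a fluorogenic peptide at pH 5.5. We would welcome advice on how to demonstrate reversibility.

Review: Any such demonstration samples one exposure time and speaks for longer ones, which is risky when a sluggish change could be mistaken for no change. Unsaturated esters, for instance, can silence this enzyme within half an hour yet take hours to become irreversible, probably because a bond forms slowly within the bound complex. Early dilution then makes them look reversible.

That error requires a further step after binding. Your compounds have nothing with which to form a bond, and their equilibrium is final, so waiting would reveal nothing new.

Use an ordinary jump dilution. Preincubate 100 nM enzyme with 1 µM inhibitor for 30 minutes, dilute 100-fold into substrate at five times Km, and compare the final rate with vehicle.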